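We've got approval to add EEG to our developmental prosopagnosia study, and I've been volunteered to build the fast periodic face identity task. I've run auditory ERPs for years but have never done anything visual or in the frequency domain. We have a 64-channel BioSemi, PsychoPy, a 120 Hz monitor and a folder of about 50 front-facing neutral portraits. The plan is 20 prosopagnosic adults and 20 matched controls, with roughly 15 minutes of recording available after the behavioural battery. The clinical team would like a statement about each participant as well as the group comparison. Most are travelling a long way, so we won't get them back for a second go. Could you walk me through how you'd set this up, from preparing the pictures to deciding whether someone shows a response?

I'd use the standard identity oddball design. Crop away hair and ears, align the eyes, match luminance and present colour faces on grey, about 6.7 degrees tall (9.4 cm at 80 cm). Smaller faces weaken the identity response, so even controls can miss significance.

Repeat one identity at 6 Hz (20 frames, sinusoidal contrast), with a different same-sex face every fifth image, giving a 1.2 Hz identity response. Vary size randomly from 80 to 120% to limit image matching, and have participants detect colour changes in a fixation cross just below the nasion, a reasonable compromise since the best position varies between people. Interleave six upright and four inverted 60-second runs with two-second fades, changing the base identity. Pilot on controls and check timing with a photodiode.

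Average-reference, crop to whole oddball cycles, average runs by condition and take the FFT. Pool P7/8, P9/10 and PO7/8, and sum harmonics through 7.2 Hz, excluding 6 Hz. Compare against 20 surrounding bins, skipping the immediate neighbours. A z above 1.64 for upright faces indicates a response. Compare groups on baseline-subtracted amplitude and the upright minus inverted difference.

Many prosopagnosic people will show a response, so also compare each with controls using a Crawford-Howell test, and tell the clinicians that neither result is diagnostic. Before anyone leaves, check their triggers, 6 Hz peak and identity response while you can still repeat a run. If only the identity response is weak, try fixation on an eye or the nose before reporting that, keeping those runs out of the control comparisons.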